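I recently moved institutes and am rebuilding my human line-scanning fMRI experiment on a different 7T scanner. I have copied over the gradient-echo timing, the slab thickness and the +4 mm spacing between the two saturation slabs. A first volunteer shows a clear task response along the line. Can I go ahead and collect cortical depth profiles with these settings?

Image the saturated line on the new scanner first, with phase encoding on and your functional timing. Thick vendor slabs leave signal well inside their drawn borders. The same +4 mm can yield roughly 7–9 mm on one system, while another needs overlapping slabs to get that narrow. The cause is uncertain, and clear activation tells you nothing about width.

1. Take an unsaturated reference, then step the gap G down from +4 mm, centring slabs of thickness T at ±(T + G)/2. Go negative only while enough centre signal remains, since you are also saturating your target.
2. From about ten averaged cross-line profiles, obtain half-maximum width, centre retention and the share of signal outside both the measured and intended widths.
3. Choose the tightest line with adequate temporal SNR and quote its measured width, probably 6–9 mm.
4. Verify width, centring and residual fat for each session.

If you really need 4 mm, arrange pulse programming for two thin, sharp inner bands plus two thick outer bands.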